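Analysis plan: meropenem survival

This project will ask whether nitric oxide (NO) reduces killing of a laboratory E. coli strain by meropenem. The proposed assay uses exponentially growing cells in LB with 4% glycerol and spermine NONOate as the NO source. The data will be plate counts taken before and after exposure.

A quick verdict of "no protection" from broth could dismiss strong tolerance. With imipenem, an NO dose that does little in rich broth preserves most cells in minimal glucose medium. That finding covers one E. coli strain and one Salmonella strain, and we will check whether it extends to meropenem.

Cells will therefore also be grown and treated in minimal E salts with 0.4% glucose. Both media will have untreated, donor, meropenem and combined arms. We will start with 750 µM donor, a meropenem concentration confirmed to kill in both media, and 2.5 hours of exposure. Broth arms with 50 µM CCCP, alone and with antibiotic, will be the intended positive control.

The endpoint is final count divided by initial count, compared between meropenem and combined arms separately for each medium. Failed controls will prompt troubleshooting, and a lethal donor dose will be lowered.

Every conclusion will specify its medium. We will accept a negative only if neither medium shows protection and NO delivery is verified.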